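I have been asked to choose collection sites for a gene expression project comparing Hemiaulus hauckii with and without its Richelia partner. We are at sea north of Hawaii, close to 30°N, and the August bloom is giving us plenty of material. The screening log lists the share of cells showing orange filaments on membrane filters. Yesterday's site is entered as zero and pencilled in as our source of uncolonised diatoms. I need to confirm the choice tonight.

I cannot label that population uncolonised yet. Richelia here may glow red like the chloroplasts and be hidden on a membrane, so our supposed controls could nearly all have partners. I will get living chains from a gentle tow, count the cells on glass, and press the coverslip until their contents spread. With red emission visible, any trichome ending in a heterocyst makes its host positive. Only a dispersed cell can be negative. Positives divided by cells scored will give me the colonised fraction, and I will choose sites on that basis.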